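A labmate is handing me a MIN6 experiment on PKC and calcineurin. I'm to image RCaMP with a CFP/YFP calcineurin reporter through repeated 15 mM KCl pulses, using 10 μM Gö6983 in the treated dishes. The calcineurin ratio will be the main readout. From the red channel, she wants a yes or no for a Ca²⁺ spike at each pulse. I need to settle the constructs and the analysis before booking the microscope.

A kinase inhibitor in KCl-pulsed MIN6 cells makes me think of H89, which leaves RCaMP flat even as the cells go on spiking. With that drug I'd be preparing extra dishes with YC-Nano50 and RCaMP, minus the calcineurin reporter, to catch the missed events.

But this job uses 10 μM Gö6983, and RCaMP detects KCl-evoked spikes in MIN6 cells under exactly that treatment. She also only wants to know whether each spike occurs. A visible red spike settles that, so a second indicator would add dishes without changing her answer.

The ordinary design will do. I'll keep the pulse schedule identical between treated and control dishes, add Gö6983 ahead of the first stimulus and replenish it after each wash. For each cell, I'll mark a yes when red fluorescence rises with KCl, clearly exceeds any disturbance from changing buffer and comes back down. Those marks can sit directly beneath the same cell's calcineurin ratio. I'll book the microscope and transfect just RCaMP and the reporter.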